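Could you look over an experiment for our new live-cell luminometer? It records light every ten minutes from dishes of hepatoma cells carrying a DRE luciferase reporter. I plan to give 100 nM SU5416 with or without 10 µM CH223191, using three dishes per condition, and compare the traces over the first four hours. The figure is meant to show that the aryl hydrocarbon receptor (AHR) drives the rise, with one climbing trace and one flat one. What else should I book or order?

Order AHR-deficient cells and a receptor-restored counterpart, because they are your best source of a flat trace and its control. SU5416 needs AHR but is poorly blocked by CH223191 in this kind of short assay. Continuous recording does not alter the pharmacology, and your two traces will probably run close together. A hundredfold excess offers little assurance against a ligand that binds in the low nanomolar range.

1. Record a time course and dose series first, since the SU5416 response can fade by 24 hours.
2. Titrate CH223191 against fixed SU5416, with parallel dishes of 1 nM TCDD to verify blockade. Findings vary among laboratories and rest on little data, so this is your local check.
3. Vary SU5416, going below its EC50, with and without 10 µM antagonist.
4. At four hours, calculate retention as (combination − antagonist alone) / (SU5416 alone − vehicle). Pencil in 80 to 100% as a guess, and give a confidence interval, since three dishes may miss modest inhibition.
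5. Base the figure on loss and rescue of induction in the genetic pair.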